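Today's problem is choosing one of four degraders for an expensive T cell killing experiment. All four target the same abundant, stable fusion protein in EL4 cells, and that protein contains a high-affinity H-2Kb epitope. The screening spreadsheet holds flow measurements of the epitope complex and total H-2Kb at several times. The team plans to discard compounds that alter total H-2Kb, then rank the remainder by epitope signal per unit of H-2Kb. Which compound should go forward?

That selection rule could throw away the best compound. Class I molecules need peptides to travel efficiently to the surface and persist there. When peptides are scarce, the degrader that releases the most epitope may also raise total H-2Kb the most. The filter would reject it, and the ratio would divide its induction by that same rise. T cells encounter the added complexes regardless of our denominator.

So we rebuild the ranking. For each compound and time, subtract the fluorescence of stained antigen-free cells and compare the corrected epitope signal with vehicle. The degrader-dependent percentage is 100 × (1 − vehicle/treated). Keep totals in their own column, and include early times, since presentation can peak near two hours.

Then rebuild the filter by staining H-2Db and treating parental cells. An increase restricted to H-2Kb in cells with degradable antigen supports peptide supply. An increase in parental cells flags an antigen-independent effect. Rising totals are documented in just one macrophage line, so check this pattern in EL4, then advance the strongest specific inducer.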